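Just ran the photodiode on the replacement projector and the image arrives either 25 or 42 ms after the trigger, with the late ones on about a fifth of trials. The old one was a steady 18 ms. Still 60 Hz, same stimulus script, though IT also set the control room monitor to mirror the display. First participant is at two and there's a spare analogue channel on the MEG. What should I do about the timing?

Put the photodiode into the spare analogue channel and record it on every trial today. The two delays are one 60 Hz frame apart, so about a fifth of your images are landing a refresh late. If you epoch on the diode onset, both that jitter and the fixed delay drop out.

Mirroring is my best bet for the late frames, because the graphics card may be synchronising to the monitor instead of the projector. Turn it off, make the projector the only or primary display at its native resolution, restart the stimulus software and run a couple of hundred flashes. A steady 25 ms is fine, since the extra 7 ms is probably just the new projector's processing.

If late trials persist, check the script's flip timestamps. Missed flips point to the computer, so confirm that it runs full screen with vsync on and sends the trigger just after the flip. Clean flips point more towards the projector, so turn off keystone correction, frame interpolation and other processing, and use its low latency mode if it has one.

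Stop troubleshooting by about one to leave time for the recording setup. Draw a small corner patch that turns white on the same frame as the stimulus, tape the diode over it and hide it from the participant. Make a short recording to check that the pulse doesn't clip and the diode adds no noise to the MEG. Afterwards, keep the triggers for condition labels, move each event to the next diode rising edge and correct reaction times likewise.

You can run at two even if the jitter remains, unless the task needs exact frame counts, as in masking. In that case, check the pulse widths first, because realigning can't repair a wrong duration.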